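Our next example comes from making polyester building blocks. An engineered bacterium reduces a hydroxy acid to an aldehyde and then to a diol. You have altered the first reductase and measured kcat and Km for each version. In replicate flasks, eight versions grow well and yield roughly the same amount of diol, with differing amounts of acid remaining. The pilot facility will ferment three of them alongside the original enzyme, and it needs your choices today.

Residual acid in this pathway has two possible meanings. The reductase may be too slow to consume it. Or the reductase may be so fast that aldehyde builds up, harms the cells, and gets oxidized to acid again. Because flasks carry less flux, they can conceal the second problem, and an unremarkable, much slower enzyme can come first in the fermenter.

All eight therefore remain eligible, regardless of their acid readings. Place them on an activity scale using v = kcat × S/(Km + S), trying a range of likely substrate concentrations S and checking kcat/Km too. Send the highest flask producer, the least active of the eight, and one that covers the biggest untested stretch of the scale.

Ask for diol, acid and biomass curves, and ideally aldehyde. Healthier growth with fuller conversion at the slow end points to overload, and reducing expression gives you a separate check. The evidence behind this strategy is sparse, so believe a winner only after repeat runs and a fed-batch test.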